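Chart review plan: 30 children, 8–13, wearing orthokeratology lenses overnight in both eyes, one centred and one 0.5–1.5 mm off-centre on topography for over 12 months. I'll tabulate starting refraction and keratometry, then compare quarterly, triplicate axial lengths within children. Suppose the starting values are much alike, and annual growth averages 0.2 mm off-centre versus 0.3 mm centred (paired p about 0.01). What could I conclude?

Each child's two eyes share genes, age, reading habits and time outdoors. Overnight, each cornea is moulded by its lens, and through the following day each retina receives the resulting pattern of focus. In the off-centre eye, the steepened ring lies partly closer to the pupil centre, plausibly supplying more myopic defocus and aberration to restrain growth.

Lens position was not randomised, so I would consider whether those eyes were already destined to grow more slowly. However, fellow eyes usually grow very similarly, and your starting refractions and keratometry are alike. Corneal asymmetry or lid pressure could cause decentration without appearing in those values, but would have to reduce elongation by a third independently of the lens. That seems unlikely, although a chart review cannot exclude it.

The eye also arrives for measurement with a thinned central epithelium and perhaps a thickened choroid, both of which shorten measured axial length. These changes are roughly 0.01–0.02 mm, occur in both eyes and largely settle early. Their difference between eyes is too small to explain 0.1 mm a year, particularly if the quarterly curves keep separating.

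You could reasonably conclude that, in these children, off-centre treatment was associated with about 0.1 mm less axial elongation per year, roughly a third less, and that starting refraction and keratometry do not explain it. An optical effect of decentration is the likeliest reading. Deliberately decentring lenses would still require prospective evidence on benefit, visual quality and corneal safety.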